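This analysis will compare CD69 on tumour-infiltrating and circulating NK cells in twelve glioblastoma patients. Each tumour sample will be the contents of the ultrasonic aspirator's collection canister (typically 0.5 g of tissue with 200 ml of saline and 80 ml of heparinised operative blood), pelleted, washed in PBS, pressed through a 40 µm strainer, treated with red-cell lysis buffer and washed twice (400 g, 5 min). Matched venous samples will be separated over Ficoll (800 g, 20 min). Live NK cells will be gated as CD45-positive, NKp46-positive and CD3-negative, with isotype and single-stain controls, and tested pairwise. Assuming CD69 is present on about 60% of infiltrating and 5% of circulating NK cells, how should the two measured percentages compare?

The obvious expectation is about 60% CD69-positive NK cells in the tumour sample against 5% in venous blood, a gap that twelve pairs would easily detect.

That requires most NK cells in the canister to come from the tumour, but the canister also holds 80 ml of blood. At roughly 100,000 to 300,000 NK cells per ml, this contributes about 8 to 24 million circulating NK cells. Glioblastoma is sparsely infiltrated by NK cells, and 0.5 g might yield, as a rough estimate, tens to hundreds of thousands. Pelleting, washing and straining retain blood leukocytes, lysis removes only red cells, and the gate accepts NK cells from either source.

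Even a generous 500,000 infiltrating cells mixed with 15 million blood NK cells would make up only about 3% of the gate, giving approximately 7% CD69-positive cells. A small paired difference of that kind could also arise from surgery or the different processing, so it could not be assigned to infiltration.

To measure the infiltrating cells, we should use a resected tissue piece, or catch the fragments on a mesh and rinse the blood away before dissociation, with venous samples processed to match.

As the plan stands, dilution by blood will determine the result. The tumour sample should read roughly 5–8% against 5% in venous blood, and that similarity would say almost nothing about NK cell activation within the tumour.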